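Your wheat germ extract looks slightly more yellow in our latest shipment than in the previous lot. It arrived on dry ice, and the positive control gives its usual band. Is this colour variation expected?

Yes, a slight difference in yellow colour between lots is normal. Wheat germ contains natural pigments, and the amount carried into the extract varies with the grain and the preparation. Since the shipment arrived on dry ice and your positive control gives its usual band, you can use it as normal, with no change to your protocol.

Store it at −80 °C, thaw it on ice just before use, and mix gently. If you won't use a whole tube, snap-freeze the remainder in single-use aliquots, because repeated thawing reduces activity.

For quantitative work, keep each set of comparisons within one lot, as yields can differ a little regardless of colour. If a study has to span both, run your own template in the old and new lots side by side, ideally in triplicate, and include that reference in later runs.

If the control ever weakens noticeably, repeat it with a fresh aliquot and fresh template. Should it stay weak, send technical support the lot number and a gel image.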